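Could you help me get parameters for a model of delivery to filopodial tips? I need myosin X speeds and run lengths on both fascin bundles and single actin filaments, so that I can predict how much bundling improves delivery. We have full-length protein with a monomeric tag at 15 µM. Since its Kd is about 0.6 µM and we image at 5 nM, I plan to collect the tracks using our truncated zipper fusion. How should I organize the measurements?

Take your parameters from the full-length protein. A zipper can alter dimer geometry and halve speed on bundles, distorting the very advantage you are modeling.

Equilibrium at 5 nM predicts few dimers, but your stock is mostly paired. Have each chamber waiting, dilute afresh, and load immediately. Expect enough active motors without cargo, despite autoinhibition. They probably persist from the stock, though their lifetime is unmeasured, so follow run frequency over time to find your window. Fit speeds and run lengths separately for each track, and use the fusion only if its speed and steps match on both.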